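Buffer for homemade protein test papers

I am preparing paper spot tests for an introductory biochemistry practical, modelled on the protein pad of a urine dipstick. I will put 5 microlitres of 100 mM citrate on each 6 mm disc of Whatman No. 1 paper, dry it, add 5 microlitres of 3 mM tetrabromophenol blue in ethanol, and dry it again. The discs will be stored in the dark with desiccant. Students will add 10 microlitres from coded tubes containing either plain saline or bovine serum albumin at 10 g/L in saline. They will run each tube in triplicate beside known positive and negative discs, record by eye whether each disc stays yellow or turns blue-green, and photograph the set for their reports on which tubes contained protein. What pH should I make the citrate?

Tetrabromophenol blue detects albumin because the protein binds the blue form of the dye more tightly than the yellow form. The paper therefore needs to sit just on the acidic side of the dye's colour change, which runs from roughly pH 3 to 4.6. Much higher, and the blanks turn green on their own. Much lower, and even albumin struggles to pull the dye over.

A urine pad needs heavy buffering because urine brings its own phosphate and bicarbonate and can be alkaline. Your discs will give only about 50 mM citrate once wetted with 10 microlitres, but plain saline has almost no buffering power. The albumin will take up some acid, so I would expect a modest rise in pH in the positive spots. That nudges them towards blue, which does no harm when the only question is which tubes contain protein. Salt can weaken dye binding somewhat, but it is the same in both kinds of tube and within the range found in urine.

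Sensitivity is also unlikely to trouble you. The dye responds poorly to some proteins, but albumin is the one it detects best, and 10 g/L is around the top of a dipstick's scale. Each disc holds 15 nanomoles of dye and receives about 1.5 nanomoles of albumin. Some dye may well remain yellow, but each albumin can bind several molecules and the blue form is intense, so I would expect an obvious green or blue-green. The drop will more than saturate a disc that size, but because it is added to the paper, the reagents cannot wash away into a tube as they can with dipping. Uneven colour or differences in lighting would matter for estimating concentration, but hardly for a yes or no call beside known controls.

Make the citrate pH 3.0, for example by titrating citric acid with sodium hydroxide before bringing it to 100 mM, and go ahead as planned. I am confident that this will separate your two samples clearly.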